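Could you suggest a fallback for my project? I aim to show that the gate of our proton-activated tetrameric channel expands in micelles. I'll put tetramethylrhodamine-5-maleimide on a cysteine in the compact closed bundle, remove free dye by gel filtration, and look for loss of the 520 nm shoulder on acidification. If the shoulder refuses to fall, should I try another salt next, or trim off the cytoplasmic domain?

Both changes assume that the probes pair best where they are closest. Yet when pairing demands a particular geometry, a cramped setting can obstruct it, and a roomier one can favour it for as long as the partners can still touch.

Your dye is attached almost directly to the helix. The closed bundle probably hinders face-to-face stacking, so a gate that opens perfectly well may give a larger shoulder. This is known from only one site, but there it persists across salts, and removing the cytoplasmic domain hardly affects open-state stacking. You could spend months repairing a healthy protein.

Change the readout first. Make preparations with 0.05–0.1 and 0.4–0.6 dye per subunit, and measure anisotropy across the pH range. The heavier labeling adds depolarization through energy transfer among the dyes, and that extra depolarization should shrink as the gate expands. Verify that the sparse preparation barely changes and that mean lifetime is constant in both, because shorter lifetimes would mimic expansion. Keep recording the shoulder, but let known closed and open conditions tell you which direction means opening.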